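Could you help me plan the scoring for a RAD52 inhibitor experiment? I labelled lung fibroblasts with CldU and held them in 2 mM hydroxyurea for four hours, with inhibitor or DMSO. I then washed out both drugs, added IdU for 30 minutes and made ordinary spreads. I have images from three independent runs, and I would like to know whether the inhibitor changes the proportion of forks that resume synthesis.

Use your existing images and score restart in the conventional way.

RAD52 inhibition with hydroxyurea does deserve care when the readout is loss of label laid down before the stall. Resection may spare one nascent strand, leaving a tract of apparently normal length unless the cells are treated with S1 nuclease. Your IdU went in after washout, however, and you are counting whether new synthesis occurred. A surviving CldU strand cannot create or conceal that IdU signal. Digestion could even separate adjoining tracts at gaps and distort your counts.

1. Code the images so that the scorer cannot identify treatments.
2. Classify well-separated fibres as restarted if CldU adjoins IdU, or as stalled or terminated if they carry only CldU.
3. Tally IdU-only tracts separately as new origins.
4. Calculate the restart fraction as restarted / (restarted + CldU-only).
5. Compare inhibitor with DMSO within each run, treating the runs as your replicates.

Describe the outcome as restart efficiency within 30 minutes of release. Whether those forks were protected during the arrest is a separate question.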